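A biochemist whose transporter stops when calcium is removed would naturally assume that calcium regulates it. In negatively charged vesicles at low salt, however, magnesium can serve equally well, and calcium revives even a transporter without its calcium sensor. The membrane probably just needs doubly charged ions.

A chemist who feeds acid and base into a shallow well to switch a surfactant on and off may likewise credit it with the resulting vortices. They also appear when no surfactant can form, possibly through buoyancy. In each case, an addition has ordinary effects besides the special one intended.

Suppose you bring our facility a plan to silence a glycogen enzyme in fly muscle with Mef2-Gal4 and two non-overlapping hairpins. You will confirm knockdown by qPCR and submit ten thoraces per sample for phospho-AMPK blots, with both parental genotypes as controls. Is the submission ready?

We look first at what else separates the groups, and here the test animals alone produce a silencing RNA. Whenever controls omit an entire agent, its general effects are counted as specific ones. Making a hairpin corresponds to supplying ions or dense liquid, while its sequence corresponds to calcium's identity or the surfactant. Any general rise would inflate the enzyme's apparent influence on AMPK.

In fly neurons, a driven hairpin with no target can raise head phospho-AMPK about two- to threefold, possibly through the RNAi machinery. Parental controls, qPCR and a second hairpin cannot exclude this. The evidence is narrow and muscle is untested, so we ask for a check before you submit. Cross Mef2-Gal4 to a luciferase hairpin of matching design, landing site and background, and to two hairpins against unrelated genes. Rear all crosses together. We will divide the luciferase-hairpin signal by the driver-only signal to estimate any artifact, then test each knockdown directly against the luciferase hairpin.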